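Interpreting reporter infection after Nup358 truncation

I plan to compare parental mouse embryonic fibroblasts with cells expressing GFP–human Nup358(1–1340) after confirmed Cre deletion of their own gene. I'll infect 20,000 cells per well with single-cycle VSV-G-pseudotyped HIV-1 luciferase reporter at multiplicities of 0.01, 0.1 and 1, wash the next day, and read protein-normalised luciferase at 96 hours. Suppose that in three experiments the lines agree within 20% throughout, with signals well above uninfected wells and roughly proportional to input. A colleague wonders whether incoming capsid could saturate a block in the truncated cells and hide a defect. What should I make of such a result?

You should conclude that Nup358(1–1340) supports essentially normal reporter infection in these fibroblasts. The missing C-terminal region, including the capsid-binding cyclophilin domain, is dispensable in this assay.

Capsid can saturate some blocks, as it does with TRIM5α, but this requires enough incoming cores per cell to occupy a limiting factor. That would be a reasonable worry if you had tested only a high dose. At a multiplicity of 0.01, only about one cell in a hundred is infected, and even allowing for non-infectious particles, the capsid load is a hundredth of that at your top dose.

A saturable block would also leave a recognisable pattern. The truncated cells would lag behind parental cells at low input, then catch up as their signal rose more steeply than the dose. Instead, the lines agree within 20% across a hundredfold range, and both respond proportionally. Because even the lowest signals are well above uninfected wells, background isn't concealing a gap either. Your titration has already answered your colleague's question.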